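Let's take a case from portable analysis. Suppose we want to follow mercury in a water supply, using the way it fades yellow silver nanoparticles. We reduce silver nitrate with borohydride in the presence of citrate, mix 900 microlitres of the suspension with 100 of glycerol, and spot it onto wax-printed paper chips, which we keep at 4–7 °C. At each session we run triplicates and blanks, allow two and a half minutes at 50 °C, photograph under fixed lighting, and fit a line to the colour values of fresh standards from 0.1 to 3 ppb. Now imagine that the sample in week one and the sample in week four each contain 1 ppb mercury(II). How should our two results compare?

The yellow colour comes from the surface plasmon resonance of the silver particles, which absorb near 400 nm. Mercury(II) oxidises some of the silver and is itself reduced, depositing on the particles as an amalgam. The absorption weakens, and we turn that fading into a concentration by comparing it with the fading caused by known standards.

Since our chips wait several weeks, we might wonder whether the reagent will dry out or deteriorate enough to spoil the calibration. Citrate stabilises the particles, the 10% glycerol holds moisture and barely evaporates, and refrigeration slows both oxidation and water loss. More importantly, we calibrate afresh at every session. If the chips become a little paler or less responsive, the standards and sample experience the same change, and the new intercept and slope account for it. To mislead us, ageing would have to flatten or bend the response substantially, or vary greatly between spots. That is unlikely under these conditions, and it would be visible in the standards and triplicates we already run.

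We should therefore obtain about 1 ppb in both week one and week four, with the results agreeing within the ordinary scatter of the method. That concentration lies comfortably inside our 0.1–3 ppb range. The raw colour values may shift somewhat between sessions, but once we read each against its own day's line, we will correctly conclude that the mercury level is unchanged.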